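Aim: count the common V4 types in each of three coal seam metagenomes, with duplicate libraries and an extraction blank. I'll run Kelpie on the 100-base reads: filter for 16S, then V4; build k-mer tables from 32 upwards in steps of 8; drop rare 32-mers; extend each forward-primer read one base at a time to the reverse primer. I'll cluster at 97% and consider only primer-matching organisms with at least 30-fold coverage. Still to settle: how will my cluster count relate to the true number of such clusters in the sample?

Following one organism through, extraction losses come before your coverage threshold, so they affect which organisms qualify. The 16S and V4 filters could discard a very divergent sequence, but primer-matching organisms should rarely be lost there. At 30-fold coverage, you have roughly 20 reads containing the forward primer and about 20 copies of each 32-mer, so trimming rare k-mers should remove errors while keeping real paths.

Extension is where a sequence could turn into something else, because shared stretches offer several next bases and a wrong choice makes a chimera. However, V4's conserved stretches are mostly a few tens of bases long, and your longer k-mers reach across them into distinguishing sequence. Even 64-mers retain roughly tenfold coverage. Persistent ambiguity needs identity over most of a read, which mainly occurs between close relatives, whose mosaics usually cluster with a parent. Clustering then absorbs residual errors and most differences between rRNA copies, as it would for the true sequences.

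Your count should therefore be close to the true number of 97% clusters among primer-matching organisms above 30-fold coverage, with perhaps a few discrepancies near the identity or coverage cutoffs. I wouldn't expect substantial inflation or collapse, though the count says nothing about rarer types.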